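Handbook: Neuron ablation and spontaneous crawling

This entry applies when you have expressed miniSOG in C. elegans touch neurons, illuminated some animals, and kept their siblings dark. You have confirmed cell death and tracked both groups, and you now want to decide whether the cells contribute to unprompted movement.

1. Record hermaphrodites on food, shielded from vibration, stray light, and temperature changes. Males and animals off food can mask the lethargy. Start with 30 minutes of settling and 15 of recording.
2. Run carriers and background-matched noncarriers, each lit and unlit, to separate expression from illumination. Add a mec-4 loss-of-function mutant to show that slowing is detectable.
3. Above all, compare unlit carriers with unlit noncarriers first. Expression alone can impair crawling, so siblings may match because both are defective. Labs differ on this, so measure speed in every line. Touch tests can miss the defect.
4. Calculate (lit carriers − unlit carriers) − (lit noncarriers − unlit noncarriers) to isolate what ablation adds. Give confidence intervals that account for plate and day.
5. If unlit carriers are slow, treat a null as inconclusive. Try independent or lower-expression lines, since the insertion or background could be responsible. A null is informative when both carrier groups match noncarriers and the mutant is slow.
6. Confirm by acute ACR1 silencing for independent evidence, checking that strain's baseline too.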